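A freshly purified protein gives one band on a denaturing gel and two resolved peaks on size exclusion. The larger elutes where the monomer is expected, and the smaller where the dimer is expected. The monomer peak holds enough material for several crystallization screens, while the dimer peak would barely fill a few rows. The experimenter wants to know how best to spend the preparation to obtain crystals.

Most people would screen the large peak, or merge the pools on finding that each regenerates the other. The origin of the peaks shows why either choice can miss crystals.

For the reaction 2M ⇌ D, dimer accumulates at the rate d[D]/dt = k_on[M]² − k_off[D]. Two peaks resolve only if exchange is slow compared with the run. A fresh preparation may therefore be far from equilibrium, and its minor dimer can become the major species within days. The same slowness lets fresh pools enter drops as different samples, of which only one may crystallize. Each then drifts back towards a mixture, so ageing must precede the final separation.

1. Hold a third to a half of the preparation at 4 °C. Association depends on [M]², so keep it at several mg/mL if solubility permits.
2. Fractionate the rest, discard the valley, and screen the separate pools immediately. Flash-freeze spare aliquots.
3. Inject the held portion daily for at least three days at fixed volume and concentration. UV area tracks mass, so the dimer fraction is f = dimer area / (monomer area + dimer area).
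4. With plates ready, fractionate when f levels off, or earlier if the void peak grows or recovery falls. Check for proteolysis and disulfide linkage on reducing and nonreducing gels.
5. Concentrate both pools and give them identical screens straight away, at equal mass concentration and temperature.
6. Reinject each pool after one and three days. If they interconvert, use only fresh or promptly frozen protein, and check a thawed aliquot.
7. Label trays with species and time since elution, and keep them for months. Retry a failing hit with fresh protein before altering conditions.

Omit ageing if f is constant or the protein deteriorates. Practical support is qualitative, comes from one protein, and does not establish an advantage over unseparated material, so measure your own time course and screen both forms.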